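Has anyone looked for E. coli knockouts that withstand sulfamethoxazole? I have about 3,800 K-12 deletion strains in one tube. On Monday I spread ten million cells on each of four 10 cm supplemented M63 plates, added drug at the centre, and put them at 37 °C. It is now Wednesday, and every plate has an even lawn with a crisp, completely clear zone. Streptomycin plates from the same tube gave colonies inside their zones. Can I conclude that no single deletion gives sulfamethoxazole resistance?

Not yet. Put the plates back and score them next Monday, at seven days.

The lawn grows where there is little drug, so its appearance tells you little about progress inside the zone. Sulfonamide-resistant cells there can remain partly inhibited and take days longer to become visible, even if they grow normally without drug. Two days is generally enough for other classes, which explains your streptomycin plates. Crisp edges and four matching replicates cannot rule out an early reading.

1. Photograph the plates today and record them as inconclusive. Keep them from drying out as incubation continues.

2. Run parent-only plates for the same duration, to reveal colonies arising from spontaneous mutation or fading inhibition. If you have none, start them now with a fresh library set and give both seven days.

3. Check coverage. Cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). With a band of roughly 200 mm², yours is (10,000,000 / 3,800) × (200 / 7,850), or nearly 70, which is enough.

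4. On day seven, compare library and parent counts, then identify up to about 48 colonies per plate by sequencing. Call only genes carried by at least two separate colonies.

5. Mix each candidate 1:500 with its parent and repeat the assay, again for seven days. Test four colonies from within the zone. Recovering the mutant three or four times is strong confirmation.

A week is a working endpoint for E. coli on this medium, and the minimum wait is unknown. You can check it by counting daily and seeing when the excess of library colonies over controls levels off.

If the zones stay empty, report that no resistance was detected under these conditions. Very small effects, essential genes and deletions that disrupt neighbouring genes can still be missed.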